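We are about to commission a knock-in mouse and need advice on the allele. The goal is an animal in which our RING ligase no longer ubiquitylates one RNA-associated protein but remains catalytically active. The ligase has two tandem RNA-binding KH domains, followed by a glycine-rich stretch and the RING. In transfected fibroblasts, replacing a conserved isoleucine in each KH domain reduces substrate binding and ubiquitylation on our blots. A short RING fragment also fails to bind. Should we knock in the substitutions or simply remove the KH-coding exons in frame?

Hold the order until you know that the KH domains are required, because both alleles assume it. Your substitutions leave altered domains attached, which might misfold or obstruct the ligase. Your fragment also lacks the glycine-rich stretch, which might bind the substrate. Both could fail while a ligase missing only its KH domains works normally.

1. Build that deletion as a plasmid. Remove both KH copies at the edges of their predicted folds, and keep everything else, above all the glycine-rich stretch. This construct matters most.

2. Express it beside wild type, empty vector, an inactive RING mutant and your double mutant, at comparable protein levels. The negative controls reveal what endogenous ligases contribute.

3. Measure binding by co-immunoprecipitation. Separately, pull down tagged ubiquitin under denaturing conditions and blot for the substrate.

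4. If the deletion works, believe it over the substitutions and order neither allele yet. Removing the exons may leave ubiquitylation intact, and the substitutions could produce a phenotype through broader damage to the protein.

5. If the deletion fails, try other boundaries and check folding or self-ubiquitylation. Consistent failure in an otherwise healthy ligase supports a KH allele. Test the exact product that exon removal would create.

6. Map binding with the isolated KH pair and with the catalytic region, with and without the linker. KH domains that bind alone may still be dispensable.

7. Then probe recognition with substitutions at exposed contact residues in whichever region proves necessary. A validated one may be your best allele.

8. Examine a relative naturally lacking KH domains, if one exists, setting its boundaries afresh. Test RNA dependence separately with RNase, since another region could also recognise RNA.

The evidence that point mutants mislead this way is narrow, and overexpression can hide a real requirement. Confirm your chosen allele at the endogenous locus in cells, checking other substrates too, before making the mouse.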